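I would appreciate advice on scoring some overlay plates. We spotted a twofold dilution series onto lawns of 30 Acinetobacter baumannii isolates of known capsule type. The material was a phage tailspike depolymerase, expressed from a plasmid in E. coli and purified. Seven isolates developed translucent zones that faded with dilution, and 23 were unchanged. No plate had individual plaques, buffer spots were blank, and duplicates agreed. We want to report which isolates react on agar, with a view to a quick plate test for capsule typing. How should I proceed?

Translucent zones form when a depolymerase digests the capsule around cells in the lawn, and they fade as the enzyme becomes too dilute to have a visible effect.

With whole phages, blank spots and zones without plaques would leave infection undecided, since a phage may still replicate on that strain in broth. One would then passage a low dose in liquid and titre it on a host that supports plaques. Your material, however, is a purified recombinant protein. It has no genome and cannot multiply, so plaques are not expected and passaging would only dilute it away.

Score the plates in the ordinary way. Record the seven as reactive and give the smallest amount of protein that produced a visible zone on each. Record the other 23 as showing no activity on agar at the highest amount tested. State the medium, incubation time and temperature, and include the buffer controls. Finally, tabulate reactivity against the known capsule types to see whether the enzyme picks out one type consistently.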